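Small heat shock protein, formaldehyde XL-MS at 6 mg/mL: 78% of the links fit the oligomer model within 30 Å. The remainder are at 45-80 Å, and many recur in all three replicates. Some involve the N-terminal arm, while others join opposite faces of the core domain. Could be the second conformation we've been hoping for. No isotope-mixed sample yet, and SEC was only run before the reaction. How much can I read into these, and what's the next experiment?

I wouldn't read a second conformation into them yet. At 6 mg/mL, my first suspicion is cross-linking between oligomers, especially if you used around 1% formaldehyde, which can aggregate purified proteins and disrupt their assemblies within 10 minutes. That would be just as reproducible, and SEC before the reaction can't exclude it. Nor can your 78% agreement, since most links can still fit in a damaged sample.

The arm links are weak evidence anyway, since these arms are flexible and often poorly modelled. The core links are more interesting, but opposite faces could meet across neighbouring subunits, touching particles or oligomers of another size. Misassignment also matters, because formaldehyde chemistry is complicated.

The next experiment is a dilution series alongside gentler cross-linking, with SEC after fixation. I'd work in this order:

1. Recalculate each distance as the shortest over all subunit pairs, if you haven't already. Inspect the outlier spectra, allow for both 12 and 24 Da additions, and check for ambiguous sites. Links between overlapping peptides must join different subunits.
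2. Cross-link at 6, 2, 0.6 and 0.2 mg/mL, holding formaldehyde, time and temperature constant. At 6 mg/mL, also try 1 mM BS3 for 30 minutes, which generally preserves overall shape, and 0.1% formaldehyde for just 10 to 20 minutes, which gives fewer links than 1% but less damage. Run SEC-MALS on each alongside an unfixed control, since dilution itself may shift the oligomer distribution.
3. Digest the native-sized peak and any heavier material separately, and compare link intensities at equal peptide loads. Avoid heating, which reverses formaldehyde links. Those that fade on dilution and concentrate in heavy fractions are probably between particles, while those persisting in the native peak after mild fixation are your candidates.
4. Make a 1:1 mixture of unlabelled and 15N protein, allow complete subunit exchange, and repeat at low concentration. Mixed-isotope links show contacts between subunits. Because small heat shock proteins exchange subunits, this alone won't distinguish links within an oligomer from links between oligomers.

I'd start believing in a second state if the surviving links fit one alternative arrangement and shift together with temperature, pH or client binding. Confirm that with BS3 or DSSO, which are easier to assign, then look for it by EM. If the core outliers disappear, you have a cleaner dataset supporting the existing model.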